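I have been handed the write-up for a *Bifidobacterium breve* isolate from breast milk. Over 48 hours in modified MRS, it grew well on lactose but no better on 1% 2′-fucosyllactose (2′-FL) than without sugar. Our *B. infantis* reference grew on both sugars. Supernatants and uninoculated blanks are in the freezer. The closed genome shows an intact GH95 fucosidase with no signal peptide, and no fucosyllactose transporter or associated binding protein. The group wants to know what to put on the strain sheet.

A fucosidase gene beside a flat curve makes me pause, because basal medium can conceal 2′-FL use. *Clostridium perfringens* can appear inactive in Reinforced Clostridial Medium and still consume the sugar in yeast-Casitone. Good growth on a simpler sugar would not exclude that, and the remedy would be a second medium with a residual sugar measurement.

However, GH95 points that way mainly when the enzyme can reach its substrate. Either the enzyme is secreted, as in *C. perfringens*, or a transporter brings the sugar inside. This isolate has neither route, and since the genome is closed, I have no assembly gap in which to imagine a transporter. Intracellular GH95 is common in *B. breve*, and strains without the transporter are not expected to grow alone on 2′-FL. The plain reading fits, so I will finish the ordinary analysis without making more media.

First, I will calculate the area under each growth curve, subtract the no-sugar area from the 2′-FL area, and see whether the difference falls within replicate variation.

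Second, I will do the same for the controls. Growth on lactose tells me that the inoculum was healthy, and the reference tells me that this batch of 2′-FL supports a capable strain.

Third, I will run the stored supernatants on a routine thin-layer plate beside the blanks and standards of 2′-FL, lactose and fucose. I expect the isolate to have left the sugar intact, but I will only write that after seeing the plate.

Finally, if those checks agree, the sheet will say that the isolate showed no extra growth or substrate loss on 1% 2′-FL in modified MRS over 48 hours, as expected from an intracellular enzyme without a transporter. I will keep the statement to this strain in pure culture, since it says nothing about other *B. breve* strains or feeding on sugars released by neighbours in the gut.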